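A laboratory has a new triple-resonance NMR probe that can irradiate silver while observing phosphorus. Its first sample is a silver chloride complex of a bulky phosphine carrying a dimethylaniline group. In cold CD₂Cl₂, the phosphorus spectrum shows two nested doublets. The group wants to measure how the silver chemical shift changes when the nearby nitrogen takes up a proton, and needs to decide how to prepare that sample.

The preparation follows from the origin of the signal. Both silver isotopes have spin ½, so each splits phosphorus into a doublet, provided the Ag–P bond persists. The measurement therefore requires that bond to survive acid.

An added proton can settle on nitrogen, or it can take the phosphorus lone pair from silver. Silver is labile, and precipitation of AgCl pays for the second route. A weakly coordinating anion does nothing to oppose this, so triflic acid can give phosphonium salt even when cold. HBF₄ probably shares the risk, though that is untested.

The anion must therefore stabilize bound silver. A second chloride does so, giving a soluble zwitterion with an ammonium group and a phosphine-bound dichloroargentate. Hence the acid should be HCl.

1. Record reference spectra of about 10 mg of complex in CD₂Cl₂ at −70 °C.
2. In a dry ice bath, add one equivalent of 4 M HCl in dioxane. Since 4 M is 4 µmol per µL, this is 0.25 µL per µmol.
3. Transfer cold and acquire at −70 °C, allowing for incomplete conversion.
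4. If the new ³¹P signal is featureless, warm to −60 °C and then −50 °C to resolve a broad doublet. Going higher risks decomposition.
5. Look for Ag–P coupling reduced by roughly a quarter and an N–H near 10 ppm, confirmed by ¹H–¹⁵N HSQC. Keep proton decoupling on for ³¹P, because phosphonium P–H coupling is almost the same size but collapses to a singlet.
6. Step the ¹⁰⁹Ag decoupling frequency until that isotope's splitting collapses. Expect a downfield change of a few hundred ppm.

This shift will describe the presumed dichloride, since the preparation does not supply the simple AgCl cation. The assignment rests on calculations and one ligand, so establish your own temperature window and compare the shift with computed values.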